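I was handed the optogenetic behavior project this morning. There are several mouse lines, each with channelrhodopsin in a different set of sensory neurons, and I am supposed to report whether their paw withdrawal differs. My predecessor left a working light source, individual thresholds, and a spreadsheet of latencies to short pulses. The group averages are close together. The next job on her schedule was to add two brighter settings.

Would brighter pulses tell me much? They would still make the afferents fire together, and that synchrony could be masking differences. I need to vary how the light arrives, so each mouse will get a slow ramp too.

I'll raise intensity linearly from zero to a maximum over 15 s, cutting it at withdrawal. A pilot should find a maximum at which the quickest line lifts after about 1–2 s. Every line then gets that ramp from a mounted source.

What should I extract? A mouse that alternates between early and late responses could share a median with a perfectly steady one. I therefore want both the median and SD/mean for each animal, compared across lines. That means seven or more ramps each, counterbalanced with pulses, with rests of at least two minutes. Trials without withdrawal stay in as censored.

Before trusting late responses, I'll confirm that the paw stayed lit and that opsin-negative mice ignore the ramp. Support for this design is slim, so I'll inspect the cumulative curves before claiming any separation.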